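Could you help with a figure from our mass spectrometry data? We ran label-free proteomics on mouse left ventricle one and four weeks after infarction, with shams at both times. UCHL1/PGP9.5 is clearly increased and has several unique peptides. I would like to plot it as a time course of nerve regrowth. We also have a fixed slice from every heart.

Label that plot total myocardial UCHL1. Unique peptides identify the protein but cannot reveal which cells made it. Cardiomyocytes appear to supply most of it even in sham hearts, and they drive the increase after infarction, so it can climb while nerves disappear.

For regrowth, stain matched regions of your slices for PGP9.5, troponin T and tyrosine hydroxylase. Measure only fiber-shaped profiles outside myocytes, divide their area by myocardial area, and compare each heart's average with the corresponding shams. Check that tyrosine hydroxylase supports the trend.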